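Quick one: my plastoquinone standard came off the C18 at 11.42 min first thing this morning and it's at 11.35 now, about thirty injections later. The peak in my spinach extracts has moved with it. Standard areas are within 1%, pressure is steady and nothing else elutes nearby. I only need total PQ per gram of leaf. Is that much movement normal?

Yes, that's normal. A shift of 0.07 minutes is about 0.6% over thirty injections, easily explained by the column warming slightly during the day. Your extract peak follows the standard and the areas are within 1%, so both identification and quantification are fine.

Carry on, with a standard every ten or so injections and a retention window wide enough to catch the peak, around 0.2 minutes either side.

Since you want total PQ, just make sure your number includes plastoquinol, either by measuring both forms or by converting everything to one before injection.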